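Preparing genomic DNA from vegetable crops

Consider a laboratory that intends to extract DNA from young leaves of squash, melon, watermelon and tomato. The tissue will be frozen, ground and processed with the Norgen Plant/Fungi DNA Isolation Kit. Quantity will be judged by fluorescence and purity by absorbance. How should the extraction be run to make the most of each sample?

The DNA measured in an eluate is what remains after lysis, clearing, binding and washing, so it reflects the procedure as well as the leaf. This kit's standard 65°C incubation is intended to assist lysis and keep the detergent CTAB in solution. Nevertheless, it lowers the yield from these four crops.

Incubating the lysis mixture at about 25°C for 10 minutes, with all other steps unchanged, gives approximately three times as much DNA from squash (Cucurbita pepo). Melon, watermelon and tomato give approximately one and a half times as much. Gels show no additional degradation. A260/A230 also tends to rise, although concentration alone can raise this ratio, so it is not proof of cleaner DNA.

The rule has boundaries. Grasses and the Qiagen DNeasy Plant Mini Kit should still start at 65°C. For other crops, tissues or CTAB kits, a gain remains unproven, and both temperatures should be compared on divided powders before any change. For the young leaves and kit considered here, use room temperature lysis.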